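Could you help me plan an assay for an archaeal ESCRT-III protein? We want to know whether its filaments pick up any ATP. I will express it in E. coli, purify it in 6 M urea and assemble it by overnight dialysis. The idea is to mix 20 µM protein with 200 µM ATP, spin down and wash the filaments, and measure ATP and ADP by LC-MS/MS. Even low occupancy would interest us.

The natural first move is to compare against ATP without filaments. Keep that tube, but it cannot show what the filaments already contain. Refolded Synechocystis PspA can show both nucleotides at trace levels with no ATP added. Whether your protein does needs checking, so make extra.

Start with fresh reagents and replicate extractions of buffer and two quantities of untreated filaments. Inject them once a solvent blank runs clean, leaving standards and treated samples until later. Then spike the extracts, and repeat with improved sensitivity if trace additions don't register.

Peaks in the blanks call for a cleanup and another attempt. Peaks above the blanks that grow with filament quantity mean the preparation contains nucleotide, so test each batch. An absence of peaks means that batch needs no adjustment.

For the assay itself, process filaments with and without ATP side by side, interspersing buffer blanks during extraction and injection. If the starting content matters, first try deducting it, in moles per mole of protein. Swapping old nucleotide for new won't appear in that figure, so present it as the net increase.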